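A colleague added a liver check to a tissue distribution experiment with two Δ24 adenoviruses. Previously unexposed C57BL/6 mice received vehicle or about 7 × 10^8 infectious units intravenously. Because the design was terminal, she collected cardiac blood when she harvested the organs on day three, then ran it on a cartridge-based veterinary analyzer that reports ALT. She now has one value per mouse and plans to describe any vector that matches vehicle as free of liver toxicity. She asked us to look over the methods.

The day-three samples are useful, but they support only a statement about day three. They cover the injury linked to viral gene expression in the liver, which can be severe. They can miss an earlier enzyme rise that accompanies capsid-associated death of Kupffer cells, the resident macrophages. Both enzymes and cell numbers may recover by 72 hours, so even the harvested livers could look reassuring. Neither the analyzer nor the terminal design changes this.

The essential repair is an early cohort. We recommend the following.

1. Randomize mice within each treatment, including vehicle, to collection at about 12 hours or at 48–72 hours. Run the cohorts together, and keep any reporter imaging separate.
2. List physical particles beside infectious units, since matched infectious doses can deliver unequal amounts of capsid.
3. Stay with the animals 10–30 minutes after injection, when lethargy, prostration or bluish extremities may briefly appear. Continue checks until collection, using humane endpoints agreed in advance.
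4. Use cartridges or supplementary assays that also provide AST and LDH. Early ALT may be similar across vectors that differ in toxicity. AST adds evidence of hepatocyte injury, while LDH is a nonspecific indicator of Kupffer cell death.
5. Analyze each collection time by one-way ANOVA, followed by Dunnett's test against vehicle or Tukey's test between vectors.
6. Read the chemistry alongside weights and clinical signs. Since the early livers will be available, count Kupffer cells by flow cytometry if possible.

Findings vary among laboratories, and the 12-hour choice rests on limited evidence from BALB/c mice. Kupffer cells in her strain take up less virus, so she should first pilot 6, 12, 24, 48 and 72 hours against vehicle, retaining an early and a late collection. For now, her report should say that early toxicity was not assessed.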